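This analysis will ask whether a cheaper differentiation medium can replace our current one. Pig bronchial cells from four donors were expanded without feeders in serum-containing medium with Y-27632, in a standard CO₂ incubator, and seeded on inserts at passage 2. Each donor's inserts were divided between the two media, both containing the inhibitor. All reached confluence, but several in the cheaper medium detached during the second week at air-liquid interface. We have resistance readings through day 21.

Resistance falls when junctions loosen or cells leave the membrane. Near passage 30, that can reflect prolonged expansion in ambient oxygen, which calls for expanding at 2% O₂ and differentiating at ambient oxygen with Y-27632. These cells were used at passage 2 with inhibitor, when expansion oxygen matters little, so we will compare the media as usual. We will calculate (sample ohms − blank ohms) × membrane area, retain detached inserts, and average by donor and medium. We will report the mean paired day-21 difference with its confidence interval.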